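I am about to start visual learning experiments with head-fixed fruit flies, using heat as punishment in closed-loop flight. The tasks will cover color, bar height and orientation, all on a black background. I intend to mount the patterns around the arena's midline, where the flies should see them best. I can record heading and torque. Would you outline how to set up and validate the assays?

Your most important change is to center the patterns 10–20° above the eye's equator. With a black surround, flies can distinguish midline or lower patterns and avoid punishment, yet show essentially no memory. Only a test without heat can validate the layout.

First, set the starting positions. Use +20° for color and an average of +10° for bars differing in height. Try +20° for orientation, although that optimum is tentative.

Second, build the panorama. For color, alternate four bars measuring 40° wide by 20° high at 90° intervals. In a cylinder of radius R, height above the eye equals R × tan(elevation), putting the edges at 0.176R and 0.577R.

Third, inspect each head through a scaled eyepiece, with the clamp in its working orientation, and level it. Subtracting upward pitch from pattern elevation gives the approximate frontal retinal elevation. Do not rely on tilting in place of raising the patterns, as side images hardly move.

Fourth, give separate groups elevations from −20° to +30°, spaced by 10°. Rank them by heat-off (safe time − punished time)/total time, apply a Kruskal-Wallis test, and retest the winner with fresh flies. The suggested angles derive from young females of a single wild-type strain on a single rig, so yours may differ. They do not apply on white.

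Finally, if memory disappoints, remeasure the geometry and run two diagnostics. Take Fourier amplitudes of the pretraining heading histogram at periods of 180°, 120° and 72°, and compute 2 × A180/(A120 + A72). Values around one suggest no spontaneous preference between patterns. Then low-pass the training torque at 6 Hz and count spikes beyond three standard deviations from zero. Subtract the spike rate in safe quadrants from that in punished quadrants and divide by the overall rate. On black, expect this index to be highest at the elevations that favor memory.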